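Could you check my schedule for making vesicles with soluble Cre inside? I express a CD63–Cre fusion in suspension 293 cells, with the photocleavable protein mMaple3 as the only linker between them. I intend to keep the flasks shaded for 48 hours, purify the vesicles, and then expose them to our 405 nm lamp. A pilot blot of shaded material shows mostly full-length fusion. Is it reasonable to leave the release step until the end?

Your linker is broken by light, which reaches the inside of a purified vesicle directly. That makes it reasonable to load first and release afterward.

Postponing release causes trouble with self-cleaving NS3 cassettes. Cargo loaded under asunaprevir remains tethered despite washing and warming, so those vesicles should be produced without the drug. Your construct has no protease that must resume working after isolation, and the full-length band is just what you want at this stage.

Keep the flasks shaded and purify at 4°C as planned. Divide a small sample into a dark control and several exposure times, keeping them all cool under the lamp. Blot for Cre and calculate free signal divided by the sum of free and fusion signals. Choose the shortest exposure that approaches the plateau, since excess violet light can damage protein, and illuminate the batch at the same liquid depth.

Finally, confirm that the released Cre resists proteinase K alone but is digested when detergent is added. Test activity in recipient cells as a separate experiment.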